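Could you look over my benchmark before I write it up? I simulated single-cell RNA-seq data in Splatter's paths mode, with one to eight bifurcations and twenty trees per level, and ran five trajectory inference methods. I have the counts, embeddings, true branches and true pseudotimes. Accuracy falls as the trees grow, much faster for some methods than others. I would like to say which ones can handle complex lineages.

First check that your counts still follow their labelled trees. Splatter changes expression between waypoints without steering new branches away from old ones. As bifurcations accumulate, non-adjacent segments increasingly lie close together. These short-circuits hurt some methods far more than others, so your ranking may reflect tolerance of overlap.

1. Build a nearest-neighbour graph for each tree and calculate the fraction of edges joining branches that share no branchpoint. This diagnostic is unvalidated, so also inspect embeddings coloured by true branch.
2. Do this in normalized expression space and in every embedding. Overlap everywhere implicates the simulation. Overlap in one embedding implicates that embedding, so try more dimensions.
3. Plot the fraction against bifurcation count, then accuracy against the fraction within each level.
4. Base your main comparison on levels where short-circuits are rare, and report the rest separately.
5. Repeat with a differently constructed simulator, such as PROSSTT, applying the same checks and holding cells per branch constant.

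Recommend a method for complex lineages only if it leads on well-separated trees from both simulators.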